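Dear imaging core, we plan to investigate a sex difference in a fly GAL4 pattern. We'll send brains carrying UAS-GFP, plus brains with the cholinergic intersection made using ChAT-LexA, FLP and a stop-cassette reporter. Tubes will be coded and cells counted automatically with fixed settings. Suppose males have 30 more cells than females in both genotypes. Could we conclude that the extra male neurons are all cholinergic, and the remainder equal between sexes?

Dear colleagues, observer bias is the first thing most reviewers would raise, but coded tubes and automatic counting address it. The harder issue is that your conclusion treats cells counted with one labelling system as members of a population counted with another.

Totals carry no record of which cells contributed to them. Two labels can rise by the same amount in different cells, and subtracting one from the other then gives a steady remainder that corresponds to no real group.

In your case, the intersection could include neurons outside the UAS-GFP pattern. Flip-out intersections can apparently do this on a large scale, though the cause and the range of affected lines are unknown. If some outside neurons are more numerous in males, you would overstate the cholinergic contribution and could miss a sex difference among the parent's other neurons.

That result would show only that each genotype labels 30 more cells in males. Without verified nesting, it would support neither a cholinergic share nor an equal remainder. We suggest sending parent UAS-GFP brains of both sexes for ChAT in situ hybridisation, as the antibody marks cell bodies poorly. We can then classify every GFP cell in each brain and compare the ChAT-positive and ChAT-negative counts directly between sexes. We can also compare positions and projections across your two genotypes. Pending that, please report all four counts separately, with sex, genotype, spread and sample size, and leave out percentages and remainders.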